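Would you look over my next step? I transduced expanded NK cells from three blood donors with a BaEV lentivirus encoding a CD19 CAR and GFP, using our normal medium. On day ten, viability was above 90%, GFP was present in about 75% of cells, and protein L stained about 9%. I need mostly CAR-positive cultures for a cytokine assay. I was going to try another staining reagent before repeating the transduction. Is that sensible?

Yes, check the stain first. When few NK cells take up a BaEV vector, the low viscosity of normal medium is a likely contributor, and a day's exposure at about 3 centipoise in methylcellulose can help considerably. But three quarters of your cells express GFP on day ten, too late for carried-over protein to be a plausible explanation. The vector got in, so changing the transduction medium would not address this discrepancy.

Protein L recognises only certain kappa light-chain variable regions and detects some CARs poorly. Stain your existing cultures with labelled CD19 protein or an antibody specific for your CAR. Titrate the reagent, include untransduced cells from the same donors and a known CAR-positive sample, and plot staining against GFP in live single cells.

If most GFP-positive cells now stain, proceed to the cytokine assay. If the positive control works but your cells remain dim, verify the construct and compare surface with intracellular staining to distinguish poor expression from poor trafficking. Keep your transduction procedure as it is.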